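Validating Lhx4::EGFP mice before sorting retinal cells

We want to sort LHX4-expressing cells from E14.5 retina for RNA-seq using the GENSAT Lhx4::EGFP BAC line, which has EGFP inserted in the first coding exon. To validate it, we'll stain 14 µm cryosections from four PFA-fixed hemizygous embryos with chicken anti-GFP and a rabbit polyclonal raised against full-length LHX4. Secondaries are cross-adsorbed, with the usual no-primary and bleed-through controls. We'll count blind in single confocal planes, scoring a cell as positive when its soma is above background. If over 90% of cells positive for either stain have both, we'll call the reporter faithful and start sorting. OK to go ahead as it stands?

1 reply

Your 90% criterion is only informative if the two stains are independent witnesses, so consider how they could agree or disagree for the wrong reason. Cross-adsorbed secondaries and bleed-through controls deal with leakage between channels. Single confocal planes largely deal with overlapping neighbours, even in crowded embryonic retina.

Timing could spoil the match, since EGFP can linger after LHX4 has gone. A full-length polyclonal might also recognise the close relative LHX3. But lingering GFP would produce green-only cells, and LHX3 outside the reporter population would produce antibody-only cells. Both would mainly push you towards failing the line, and your two-way count would reveal the mismatch.

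The construct worries me more. EGFP sits in the first coding exon, and your antibody was raised against the whole protein. If any LHX4 coding sequence remains upstream and in frame, the reporter carries an N-terminal LHX4 peptide that the polyclonal may bind. Every green cell could then stain for LHX4 because it contains the reporter, including cells where the endogenous gene is silent. Scoring the whole soma would accept that signal, and none of your controls would flag it. Restricting scoring to nuclei would not fully help, because a small EGFP fusion enters them too. GENSAT cassettes are normally placed at the start codon, which would avoid this, but your description does not establish the junction. It is a risk rather than a known fault, though it would give you a convincing pass followed by sequencing of the wrong mixture.

I would hold off sorting and make one change: use an LHX4 antibody whose immunogen lies wholly downstream of the first coding exon, keeping the same embryos and blind counting. The cassette's stop codon and polyadenylation signal should prevent the BAC from making that part of the protein, so staining should reflect the endogenous gene. The line may well be faithful, and if it clears 90% with that antibody, I would be confident enough to sort.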